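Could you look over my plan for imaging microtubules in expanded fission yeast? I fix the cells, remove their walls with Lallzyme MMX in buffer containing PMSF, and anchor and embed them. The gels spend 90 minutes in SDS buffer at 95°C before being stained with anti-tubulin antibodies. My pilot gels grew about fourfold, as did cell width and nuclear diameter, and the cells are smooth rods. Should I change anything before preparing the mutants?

Evenly enlarged rods arise when the wall is gone and the proteins inside have been loosened enough to follow the swelling gel. Your cells, nuclei and gels agree, which indicates that both conditions are met.

PMSF can cause trouble when homogenization relies on minimal proteinase K, around 3 U/ml of measured activity, to preserve a fluorescent protein's own signal. Lallzyme's contaminating protease then appears to do part of the work, and inhibiting it can leave cells small or distorted, although the evidence is limited. In that setting, you would leave it active and protect the tag by omitting early detergent and adding 0.05% glutathione during gelation.

Your gels, however, are homogenized by hot SDS, which does not depend on that small contribution. Your signal comes from antibodies applied afterward, so there is no native fluorescence to preserve.

Go ahead with the mutants as planned. Process wild type alongside them, compare cell and nuclear widths before and after expansion, and divide microtubule lengths by the measured expansion factor.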